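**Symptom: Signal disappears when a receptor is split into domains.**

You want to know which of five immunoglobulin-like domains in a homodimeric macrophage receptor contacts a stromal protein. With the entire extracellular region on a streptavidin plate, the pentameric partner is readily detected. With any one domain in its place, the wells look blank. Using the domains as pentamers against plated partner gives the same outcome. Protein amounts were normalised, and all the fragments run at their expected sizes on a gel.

**Take every blank domain to surface plasmon resonance (SPR).** Do this before engineering dimers or proposing a composite site. SPR is often kept for confirming positives, but a domain missed in both plate arrangements can bind about as tightly as the whole receptor once it is on a chip.

Splitting may break a dimer that pentamerisation does not restore. Crowding on a chip might allow pairing, and SPR also needs no washes. These explanations are unproven, and the evidence is too slight to say how often SPR will help. Find out for your receptor as follows.

1. Begin with approximately 150 response units of the biotinylated tag alone on a streptavidin chip. For each fragment and the entire ectodomain, aim for reference capture × construct mass / reference mass.
2. Pass the stromal protein, ideally monomeric, through gel filtration just before injection. Otherwise, aggregates can inflate the apparent affinity.
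3. Titrate from one tenth to ten times the intact KD, at around 20 µl/min for equilibrium data or 100 µl/min for kinetic data.
4. After reference subtraction, fit the plateaus with R = Rmax × C / (KD + C), where C is the injected concentration. Set each KD and off-rate beside those for the captured ectodomain.
5. Divide fitted Rmax by its one-site prediction, captured response × partner mass / fragment mass. A small ratio with unchanged KD suggests that only a fraction is active.
6. Give unresponsive fragments another run at greater density, with an equally dense reference.
7. Verify that repeat injections overlay after regeneration, and reproduce the result with separately prepared proteins.

Assign the main site to a domain that binds specifically, saturates and has near-intact affinity, without claiming that dimerisation is unnecessary. Should all five fail again, investigate folding and oligomeric state, then move to adjacent pairs and forced dimers. Until then, report only that the plate assay did not detect binding.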